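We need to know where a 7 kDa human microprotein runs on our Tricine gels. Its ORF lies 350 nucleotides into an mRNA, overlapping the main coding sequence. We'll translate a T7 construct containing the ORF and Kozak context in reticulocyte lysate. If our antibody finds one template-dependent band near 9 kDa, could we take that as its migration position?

You've detached a start site from its wider context, which can affect whether it is recognised. In plasmid-transfected cells, ribosomes may overlook such an ORF, while its native leader can restore expression even with added AUGs, for reasons unknown.

That difficulty arises in cells, though, and your reaction is cell-free. The leader's advantage can weaken with transfected mRNA and reverse in extracts, where even a minimal construct that fails in cells can be a good template. Small proteins also often run a little off their calculated mass. So yes, take the band as the translation product's position and use it as your size marker.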